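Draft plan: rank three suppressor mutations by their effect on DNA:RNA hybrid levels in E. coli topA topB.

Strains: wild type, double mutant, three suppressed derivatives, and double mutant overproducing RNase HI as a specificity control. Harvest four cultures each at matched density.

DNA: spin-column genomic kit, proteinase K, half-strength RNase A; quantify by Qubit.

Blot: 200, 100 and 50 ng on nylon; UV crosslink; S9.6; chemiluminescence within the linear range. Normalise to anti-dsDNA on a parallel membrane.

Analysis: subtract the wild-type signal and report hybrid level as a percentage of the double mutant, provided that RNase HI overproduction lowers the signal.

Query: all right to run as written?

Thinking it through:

Matched harvest density, four cultures and a dilution series deal reasonably with growth stage, scatter and saturation. Some R-loops may collapse when extraction releases supercoiling, so the assay measures hybrids that survive purification, but that is tolerable for a ranking. RNase A can also attack hybrids at low salt, although the reduced dose and identical handling limit that concern.

The larger issue is what else reaches the membrane. Silica columns retain RNA as well as DNA, and mild RNase A treatment can leave double-stranded and highly structured RNA intact. The Qubit DNA assay barely registers this material, and the anti-dsDNA blot does not correct for it. S9.6, however, binds double-stranded RNA as well as hybrids, so leftover RNA would be counted as hybrid.

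Subtracting wild type would work if that background were equal across strains. There is little reason to expect this, because loss of topoisomerases alters transcription and RNA metabolism, and each suppressor may reverse those changes differently. A suppressor could therefore rank well by lowering residual RNA.

RNase HI overproduction appears to guard against this, but it acts in living cells, where it also improves the mutant's growth and gene expression. The signal could fall through changes in both hybrids and contaminating RNA. Passing that control would not establish what the antibody detects in the other strains.

The plan should not run quite as written, since there is a substantial risk of a distorted ranking, though its size cannot be known beforehand. Every preparation should be treated with RNase III to remove double-stranded RNA, then split into a mock digest and a digest with purified RNase H before blotting. The suppressors should be ranked on the DNA-normalised signal that RNase H removes, expressed as a percentage of the same quantity in the double mutant.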